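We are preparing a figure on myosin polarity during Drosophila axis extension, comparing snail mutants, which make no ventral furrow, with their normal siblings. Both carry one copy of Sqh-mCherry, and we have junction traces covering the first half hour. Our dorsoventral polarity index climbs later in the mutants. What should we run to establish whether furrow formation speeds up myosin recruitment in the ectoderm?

Calculate an unprojected amplitude for every cell before you average anything. In each frame, fit its junction intensities with I(θ) = m + a·cos2θ + b·sin2θ, setting θ to zero along the anteroposterior axis, and take A = √(a² + b²). The furrow drags enriched junctions into dorsoventral alignment, which can advance your index without speeding recruitment. Pooling a and b would preserve that bias.

Synchronise the movies to the start of extension, using ectodermal divisions as a cross-check. Compare A, its slope dA/dt and mean junctional density under identical imaging, with embryo-level confidence intervals. Reassign intensities randomly within cells to gauge each genotype's noise floor.

In another panel, show cell elongation, cell and junction orientations, and |δ|, where δ = ½·atan2(−b, −a). A delay in A·cos2δ that disappears in A points to later alignment. A delay in A itself supports slower recruitment.

Published evidence is inconsistent, so also check whether junctions stretched by the furrow gain density faster than similarly oriented mutant junctions at that stage.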